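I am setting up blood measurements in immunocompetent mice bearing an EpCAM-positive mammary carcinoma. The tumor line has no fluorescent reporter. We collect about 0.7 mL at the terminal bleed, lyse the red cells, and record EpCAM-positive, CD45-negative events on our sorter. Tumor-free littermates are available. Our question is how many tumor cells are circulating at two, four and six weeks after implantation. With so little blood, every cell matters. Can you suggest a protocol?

The most useful change is to stop requiring CD45 negativity. In patients, some circulating carcinoma cells are CD45-positive, possibly through uptake of leukocyte vesicles. Your gate would erase any mouse counterparts. Evidence for the remedy is limited even in humans, so verify it in your model.

1. Build a lineage channel that leaves out CD45. The human recipe is CD3, CD14, CD16, CD19, CD20 and CD56. Use mouse reagents covering the same populations, such as NKp46 in place of CD56, and check that your tumor line expresses none of the targets.
2. Stain straight after bleeding, with separate channels for CD45, EpCAM, a viability dye and a nuclear dye.
3. Draw loose singlet and scatter gates that admit leukocyte-sized cells, then select live events with nuclei.
4. Split these by lineage signal and find the EpCAM-positive cells on both sides. Place the boundary using fully stained littermate blood and fluorescence-minus-one tubes.
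5. Sort the lineage-negative cells into CD45-negative and CD45-positive fractions.
6. Save the lineage-positive candidates as a third fraction. Human tumor cells can carry CD3, CD14 or CD16, so the cocktail alone may give only a partial rescue.
7. Image the second and third fractions to rule out attached leukocytes before counting or discarding anything. If possible, look for copy-number changes absent from the animal's own leukocytes. Collect surplus cells, as most may fail quality control.
8. Measure each fraction's background in 0.7 mL of littermate blood. Escaped leukocytes will chiefly affect the CD45-positive count.
9. Check recovery with tumor cells exposed to mouse leukocytes across a permeable insert for about 16 hours. First confirm that they become CD45-positive while remaining lineage-negative.

For each mouse, add the first two fractions to the confirmed cells in the third and divide by the volume analyzed. Show all three at every time point, because their proportions may change. You will still miss clusters and cells that have lost EpCAM.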